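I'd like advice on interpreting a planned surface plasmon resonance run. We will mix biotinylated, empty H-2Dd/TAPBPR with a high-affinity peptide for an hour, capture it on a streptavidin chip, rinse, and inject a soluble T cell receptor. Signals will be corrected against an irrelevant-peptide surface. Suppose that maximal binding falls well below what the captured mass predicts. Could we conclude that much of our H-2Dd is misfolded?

Bulk refractive-index shifts are the standard complaint, but your reference surface subtracts them.

Your calculation, though, assumes that a timed replacement has finished. A protective partner that weakens ligand binding can be slow to give way, and anything still attached gets captured with the protein it protects.

Lingering TAPBPR would add mass to your chip while leaving fewer complexes ready for the receptor. Both effects would make sound protein look inactive. How much persists under flow needs checking, but on H-2Dd tetramers it outlasts an hour with high-affinity peptide and exhaustive washing, raising the staining EC50 about 2.5-fold.

Before diagnosing misfolding, incubate the complex overnight at 4 °C with a tenfold molar excess of peptide. Catch a portion on streptavidin beads, wash them, and run SDS-PAGE beside a no-peptide sample. If slow loading explains the shortfall, binding per unit mass should rise. Use the preparation on the chip only when its TAPBPR band, at 45–50 kDa, has disappeared.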